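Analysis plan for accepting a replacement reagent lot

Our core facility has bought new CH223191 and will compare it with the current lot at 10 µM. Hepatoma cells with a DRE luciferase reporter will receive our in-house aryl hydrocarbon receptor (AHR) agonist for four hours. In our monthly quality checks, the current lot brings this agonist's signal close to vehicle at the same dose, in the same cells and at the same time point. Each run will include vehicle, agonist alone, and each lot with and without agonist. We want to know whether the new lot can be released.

The usual approach is to add excess antagonist and expect the signal to collapse, which is unreliable when the agonist's sensitivity is unknown. SU5416 is the cautionary case. At 100 nM it generally reads near its uninhibited level despite 10 µM CH223191 in brief hepatoma assays, although its activity requires AHR. That observation has limited support and is inconsistent across labs, so anyone bringing us SU5416 should check it by titration and test dependence in receptor-deficient cells.

Here, the monthly checks already establish that our agonist is sensitive under the exact conditions planned. We will therefore use the standard comparison, with no extra calibration or genetic arm.

For each lot and independent run, we will divide (combination − antagonist alone) by (agonist alone − vehicle). We will then report the mean paired difference between lots with its 95% confidence interval. The new lot will be released if that interval lies within the facility's preset tolerance. Weak inhibition by the new lot alone will be treated as a reagent problem. If both lots fail, we will investigate the assay and repeat it.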